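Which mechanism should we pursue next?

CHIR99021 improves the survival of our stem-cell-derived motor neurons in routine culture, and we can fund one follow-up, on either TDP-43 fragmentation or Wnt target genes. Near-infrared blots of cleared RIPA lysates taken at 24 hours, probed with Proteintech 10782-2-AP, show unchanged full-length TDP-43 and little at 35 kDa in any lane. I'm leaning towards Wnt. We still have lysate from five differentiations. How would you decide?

**Best answer:** Measure the fragment with Abcam ab57105 before committing the money. With no clear band in vehicle lanes, your blot could not have shown a decrease. The Proteintech antibody can miss basal fragment while recognising full-length protein perfectly well, immunogen overlap notwithstanding. GSK3 inhibition can lower that fragment to less than half its usual level, so you risk discarding a real lead.

1. Test both antibodies on spare vehicle lysate. The case for ab57105 is thin, comes from neuroblastoma cells and is not consistent across labs, so verify it in your neurons.
2. Resolve the five pairs on a 4–12% gel and wet-transfer to PVDF. Use ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse secondary.
3. Take one scan that keeps 43 kDa unsaturated and a brighter one to reveal 35 kDa. Use raw, unsaturated values for each band, and make sure the upper band does not bleed into the lower box.
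4. Ask whether the vehicle fragment could lose over half its signal and still be measured. If it could not, the question remains open, and extra exposure may only brighten the background.
5. Subtract local background. Express full-length/loading control, fragment/loading control and fragment/full-length as fractions of vehicle.
6. If cultures are available, confirm the band by TDP-43 knockdown. Staurosporine should strengthen a caspase product, and Q-VD-OPh should weaken it.

If both fragment ratios fall, normalisation is an unlikely explanation and TDP-43 remains a candidate. The follow-up would need to separate reduced cleavage from faster clearance or aggregation, since you have sampled only soluble protein, and then test whether the change affects survival. If a clearly measurable fragment holds steady with a narrow confidence interval, choosing Wnt is reasonable.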